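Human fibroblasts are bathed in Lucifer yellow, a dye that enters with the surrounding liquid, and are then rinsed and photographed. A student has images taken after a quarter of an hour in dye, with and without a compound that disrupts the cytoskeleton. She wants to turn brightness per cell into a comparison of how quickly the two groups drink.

Dye enters at rate J and leaves at rate kF, so dF/dt = J − kF and F = (J/k)(1 − exp(−kt)). Brightness approximates Jt only while t < 0.2/k. Halving entry and abolishing exit gives F = Jt/2, which matches controls near t = 1.6/k. For an illustrative k of 0.2 per minute, these times are 1 and 8 minutes. Latrunculin A hides its entry defect similarly in fly cells, but fibroblast rates need checking. She should therefore compare 1-minute pulses, and measure k separately by chasing preloaded cells in dye-free medium with and without compound.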